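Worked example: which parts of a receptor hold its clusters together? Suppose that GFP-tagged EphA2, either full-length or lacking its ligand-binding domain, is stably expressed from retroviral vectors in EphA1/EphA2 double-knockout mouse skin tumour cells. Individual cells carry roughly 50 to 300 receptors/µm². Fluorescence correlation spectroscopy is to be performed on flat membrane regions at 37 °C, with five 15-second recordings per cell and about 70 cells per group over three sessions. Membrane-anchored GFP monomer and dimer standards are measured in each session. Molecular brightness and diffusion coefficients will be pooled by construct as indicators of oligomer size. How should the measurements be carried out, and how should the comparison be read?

With no native EphA1 or EphA2 to dilute the label, I can interpret brightness fairly directly. My question is whether receptor density could imitate a domain effect.

Crowding seems negligible, since 300 receptors/µm² at roughly 30 nm² each cover about 1% of the membrane. Mass action matters more. For a simple dimer equilibrium near its midpoint, a twofold density difference shifts brightness by roughly 0.1 monomer units, and the entire sixfold range shifts it by about 0.3. To mimic a large change in oligomer size, the constructs would need to occupy opposite ends of that range and assemble cooperatively. Nothing here suggests that, and each recording supplies the density needed to check.

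I would focus on flat membrane away from cell contacts, use fixed low power and a calibrated spot, reject traces with bleaching or passing vesicles, and average recordings within each cell. I would normalise brightness to that session's standards and plot both readouts against receptor density, estimated from intensity divided by monomer brightness. With overlapping densities, pooling is sound. Lower brightness with faster diffusion after deletion means the ligand-binding domain helps hold clusters together, while brightness remaining above the monomer standard implicates additional contacts. Faster diffusion alone would not establish smaller clusters.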